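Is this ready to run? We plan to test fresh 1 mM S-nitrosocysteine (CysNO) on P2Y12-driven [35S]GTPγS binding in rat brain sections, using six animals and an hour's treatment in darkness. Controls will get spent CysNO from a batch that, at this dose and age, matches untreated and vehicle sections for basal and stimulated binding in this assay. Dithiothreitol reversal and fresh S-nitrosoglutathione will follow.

Your zero is itself a chemical treatment, and any activity it has would be deducted from your effect. Red-cell assays meet this when buffer alone bursts more cells than a harmless protein solution does, masking a test protein's weak activity.

For that to happen, though, the control must move the readout. CysNO left for two days in light and air can do so drastically, almost eliminating receptor responses, probably through breakdown products. That would hide P2Y12 inhibition. Your batch matches both untreated and vehicle sections under the conditions you will use, which is exactly what qualifies spent donor as a control.

Go ahead. Make the fresh donor just before use, subtract each treatment's own basal binding, and finish with the reversal and second donor as planned.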